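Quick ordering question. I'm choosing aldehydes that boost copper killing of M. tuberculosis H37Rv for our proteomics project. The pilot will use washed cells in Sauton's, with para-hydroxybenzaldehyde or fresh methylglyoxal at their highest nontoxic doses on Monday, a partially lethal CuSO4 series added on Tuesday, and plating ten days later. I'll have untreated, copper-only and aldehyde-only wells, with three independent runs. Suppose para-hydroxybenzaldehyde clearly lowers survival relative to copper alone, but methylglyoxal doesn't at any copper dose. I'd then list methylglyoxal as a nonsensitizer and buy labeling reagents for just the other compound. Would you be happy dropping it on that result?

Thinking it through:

Dropping it depends on whether a negative means that both aldehydes had a fair test. Your controls separate sensitization from simple toxicity, the copper series guards against missing the useful killing range, and a positive with para-hydroxybenzaldehyde would show that the assay works. Sauton's also avoids albumin, which would bind both copper and methylglyoxal.

What those controls don't tell you is whether any aldehyde stress remains on Tuesday. Para-hydroxybenzaldehyde is a comparatively stable aromatic compound. Methylglyoxal reacts readily with thiols and amino groups, Sauton's contains plenty of asparagine, and live cells detoxify it enzymatically. Making it fresh only secures Monday's dose. Indeed, the highest nontoxic dose may be nontoxic precisely because the cells clear it quickly.

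Could the damage outlast the compound? Some protein adducts would, but thiol adducts are largely reversible, and a day gives the cells time to recover. The ten days before plating don't help if the two stresses never overlapped. So I see a substantial risk that your schedule would produce exactly this split even if methylglyoxal can sensitize, though I can't say that it does.

I wouldn't drop it on that result. Add an arm to the pilot in which fresh methylglyoxal goes in together with the copper on Tuesday, with its own aldehyde-only control. Buy the para-hydroxybenzaldehyde reagents once that compound scores, and let the simultaneous arm decide the methylglyoxal order. If that is negative too, I would be comfortable listing it as a nonsensitizer under these conditions.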